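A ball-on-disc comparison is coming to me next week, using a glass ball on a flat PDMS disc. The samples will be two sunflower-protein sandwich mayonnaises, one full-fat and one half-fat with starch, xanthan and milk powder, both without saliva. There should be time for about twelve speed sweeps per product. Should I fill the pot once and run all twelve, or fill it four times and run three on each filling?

I should use four fillings and keep their three sweeps apart in the analysis. Twelve sweeps of one filling would follow a single sample through twelve different histories, leaving me without independent replication.

With a ball on PDMS pins, mayonnaises of this kind can lose friction on each pass, the reduced-fat ones proportionally more. That can happen on my disc too, although I'll have to check its size. If it does, a long run would mostly describe well-worked material, and trimming off the start could leave the products looking nearly alike. I needn't know whether the sample or the surface changes to plan for that.

I'll wash the contact with water and ethanol and dry it between fillings. At each speed, I'll average the four first sweeps, the four seconds and the four thirds. Then I'll plot both products by sweep number and filling order. If the sweeps agree within replicate scatter for both, I can merge them and count each filling once. If the decline restarts with every filling, I'll report all three comparisons.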